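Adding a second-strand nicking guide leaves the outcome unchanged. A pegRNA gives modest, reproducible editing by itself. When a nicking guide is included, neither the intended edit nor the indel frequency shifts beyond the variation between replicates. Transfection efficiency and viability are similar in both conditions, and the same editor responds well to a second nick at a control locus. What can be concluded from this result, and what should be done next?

The likeliest explanation is that this guide is not nicking its target. A productive second nick usually raises editing, indels or both, and the control locus shows that the editor can support it. However, the result cannot yet distinguish an inactive guide from a nick that occurs but does not help, so it does not show that the locus is unresponsive.

Start by sequencing the guide construct and checking its concentration and integrity. Confirm that it targets the strand opposite the pegRNA nick, that its protospacer and PAM are present in these cells, and that the edit does not destroy them. Then deliver it with Cas9 nuclease, alongside the control guide, and measure indels after about 72 hours. This is the quickest decisive test. A PE3b guide must be tested on the edited sequence, and unchanged indels are expected with that design during prime editing.

If the guide cuts poorly, replace it. If it cuts well, its position is the next suspect. Either way, it saves time to screen three or four alternatives in parallel, nicking about 40 to 90 bp from the pegRNA nick on both sides. Include a PE3b guide if the sequence allows, since nicking mostly after editing keeps indels low. With an SpCas9 editor, look for these at NAG as well as NGG PAMs. NAG is recognized weakly and only sometimes suffices, so keep such a guide only if it raises editing. Use about one third as much nicking guide plasmid as pegRNA plasmid, hold total DNA constant, and compare precise edits and indels in triplicate with an amplicon spanning both nicks.

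If several active guides all fail, the limiting step is probably writing the edit in the first place. Switch to an epegRNA and vary the primer binding site from about 8 to 15 nucleotides, with two or three template lengths. In cells with active mismatch repair, also try MLH1dn or additional silent changes beside the edit. Should the present efficiency already be enough to recover clones, simply proceed without a second nick.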